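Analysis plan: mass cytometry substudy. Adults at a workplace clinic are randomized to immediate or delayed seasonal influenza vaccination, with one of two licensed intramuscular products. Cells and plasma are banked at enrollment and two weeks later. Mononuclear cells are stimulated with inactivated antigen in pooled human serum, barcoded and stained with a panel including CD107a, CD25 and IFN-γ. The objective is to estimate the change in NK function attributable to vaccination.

Reading flat CD107a and CD25 as "no effect" would overlook their support by the pool's existing IgG. CD25 additionally requires type I interferon, but not detectably IL-2.

Our cellular endpoint will therefore be the change in control-subtracted IFN-γ, compared between arms by cytomegalovirus status, in intact and protein G-depleted aliquots of one serum lot.

Our antibody endpoint will be CD107a on enrollment cells given autologous follow-up versus enrollment plasma, analyzed by product. Intramuscular vaccination may increase it, but external evidence is inconsistent, so analysts must check the direction with two-sided tests.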